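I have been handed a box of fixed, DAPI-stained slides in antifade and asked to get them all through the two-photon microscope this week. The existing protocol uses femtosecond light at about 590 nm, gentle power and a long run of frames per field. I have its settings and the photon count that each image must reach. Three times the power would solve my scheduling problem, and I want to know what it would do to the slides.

My instinct is to cube the ratio and fear 27-fold fading, but I would be borrowing another dye's behaviour. Mounted DAPI at this wavelength should bleach more steeply than linearly and at most quadratically, so I expect 3–9-fold. What matters is that I can also stop sooner. Unsaturated signal rises by about 3^1.7, or 6.5, and dividing by that leaves bleaching per finished image roughly unchanged, at worst about 1.4-fold. These figures are only lightly supported, so I will first compare fading rate divided by signal at three powers on untouched fields.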